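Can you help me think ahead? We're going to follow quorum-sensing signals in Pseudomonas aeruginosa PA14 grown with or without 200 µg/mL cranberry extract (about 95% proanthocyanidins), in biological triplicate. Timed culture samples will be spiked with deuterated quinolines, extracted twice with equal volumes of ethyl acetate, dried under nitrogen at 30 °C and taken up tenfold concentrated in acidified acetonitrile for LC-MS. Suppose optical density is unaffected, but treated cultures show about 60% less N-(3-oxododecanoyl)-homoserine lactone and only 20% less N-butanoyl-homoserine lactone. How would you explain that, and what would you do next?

If the conclusion of reduced signal production proved wrong despite normal growth and good internal standard recovery, the fault would lie where homoserine lactones behave differently from deuterated quinolines. Extraction is one such step: proanthocyanidins might retain the more hydrophobic 3-oxo-C12 signal in the aqueous phase, mimicking selective inhibition.

The binding would have to be very strong. Taking a rough ethyl acetate partition coefficient of 100, two equal-volume extractions would lose 60% only if bound signal outnumbered free signal several hundredfold. The extract supplies about 0.7 mM flavanol units, so this requires micromolar affinity at essentially every unit, persisting in solvent-saturated water. Tannins grip proteins through multiple contacts, which a small neutral lactone cannot offer. Weak, reversible association would be stripped away by the solvent, making this explanation unlikely.

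Two other unseen losses are lactone opening and ion suppression. Opening would require treated cultures to be appreciably more alkaline, which is unlikely with this little extract and equal growth, and it should affect the short-chain signal at least as much. Co-extracted phenolics could suppress ionisation, but most elute well before 3-oxo-C12 on a reversed-phase column, so a selective 60% loss is also improbable.

The likeliest reading is therefore a real fall in signal accumulation, with the Las system affected more than Rhl. Reduced LasI activity or interference with LasR and its positive feedback would fit. The smaller C4 decrease is reasonable because Rhl is only partly dependent on Las and can catch up later in growth. The next steps are to examine the time courses for delay versus sustained suppression, measure lasI, rhlI and lasB transcripts, and test a LasR reporter lacking its own synthase against graded 3-oxo-C12. A shifted response would point to signal reception, while an unchanged one would favour synthesis. Spiking both lactones into treated and untreated spent medium would confirm recovery, which should be similar.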